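A tube of fluorescent nucleotide, used to mark nicks in DNA, can contain glowing impurities that run level with genomic DNA on agarose. The band looks clean but overreports the label incorporated. In any separation, substances that move together are measured as one.

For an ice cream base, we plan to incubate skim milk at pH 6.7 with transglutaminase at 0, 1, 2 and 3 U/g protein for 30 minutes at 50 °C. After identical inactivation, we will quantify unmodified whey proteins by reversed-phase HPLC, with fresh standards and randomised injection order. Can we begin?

This plan also assigns a whole signal to one substance by location, allowing hidden contributors to raise the total.

- The DNA band matches the whey peak.
- Incorporated label matches surviving monomer.
- The impurities probably have their counterpart in co-eluting cross-linked proteins.
- Exaggerated labelling matches exaggerated survival.

A blank without DNA exposes dye impurities, but a blank without milk cannot reveal products made from milk.

Following transglutaminase treatment, whey peaks can hold or grow while monomers dwindle, so add an independent separation before beginning. Run every dose, unheated milk and protein standards on non-reducing 4–20% SDS-PAGE. Treat whey bands that fade with dose as evidence of modification regardless of peak area, and calibrate the densitometry before quoting a percentage.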